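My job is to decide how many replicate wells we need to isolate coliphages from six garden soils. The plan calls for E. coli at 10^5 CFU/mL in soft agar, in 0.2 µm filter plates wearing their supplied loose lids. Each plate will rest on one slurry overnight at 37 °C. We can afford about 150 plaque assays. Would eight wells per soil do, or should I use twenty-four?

Replication helps when wells miss by chance, so I should look first for anything that affects them all. Every one is a small, unsealed volume that we trust to stay wet through a porous support. Water can leave such a space upwards or downwards without being replaced.

That applies to our lidded wells on slurry. They lose liquid, probably by drying, draining or both, and soft agar under a loose lid can return no phage even when phage is present below. Twenty-four wells might simply give me a more convincing false negative.

So the count has to wait until the plates are sealed with adhesive PCR film. Phages still get in without wicking, and E. coli still amplifies them. I'll press film onto every rim, avoid stressing the membranes, and use lidded trays closed with Parafilm. A pilot on a known phage at 10^6 PFU/mL should give seeded wells a titre well above the reservoir's. Then I'll start with eight wells per soil, saving assays for repeats, and count a negative only if the sealed well kept its volume.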